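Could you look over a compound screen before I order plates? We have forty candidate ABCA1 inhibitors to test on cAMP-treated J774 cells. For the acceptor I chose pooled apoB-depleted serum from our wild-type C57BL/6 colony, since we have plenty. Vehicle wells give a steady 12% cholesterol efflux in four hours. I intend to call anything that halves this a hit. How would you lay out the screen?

Switch to lipid-free apoA-I as your screening acceptor, and confirm that cAMP raises efflux to it severalfold. With your mouse pool, ABCA1 probably supplies about 1 percentage point of the total, somewhere between 0 and 2. A perfect inhibitor would take you from 12% to roughly 11%, and your cutoff would discard it. Experience with human serum suggests a much wider window than you are likely to have.

If you need serum for follow-up, measure that window first, because my figure has a narrow evidence base.

1. Prepare labelled cells with and without 0.3 mM cpt-cAMP for 16-18 hours.
2. Run four-hour efflux on both, with at least three wells each and their own serum-free blanks.
3. Express medium counts as a percentage of medium plus cell counts, subtract the blanks, and take induced minus uninduced.
4. Compute the standard error, sqrt(s1²/n1 + s2²/n2), from the standard deviations and well numbers.

Judge each compound by how far it shrinks that difference relative to vehicle. Triplicates scattering by 0.5 points leave an error near 0.4, so budget for extra wells.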